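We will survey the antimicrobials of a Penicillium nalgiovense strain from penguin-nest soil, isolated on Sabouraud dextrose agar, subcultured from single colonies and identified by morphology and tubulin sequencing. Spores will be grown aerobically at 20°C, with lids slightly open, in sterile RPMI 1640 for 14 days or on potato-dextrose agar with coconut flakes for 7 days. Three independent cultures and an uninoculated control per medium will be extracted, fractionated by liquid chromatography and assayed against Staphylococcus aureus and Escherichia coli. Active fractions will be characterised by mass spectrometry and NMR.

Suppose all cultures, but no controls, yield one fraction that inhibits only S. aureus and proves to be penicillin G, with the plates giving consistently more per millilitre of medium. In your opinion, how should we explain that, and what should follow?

Let's start with who made the compound. Could a bacterium from the soil, or one entering under a loose lid, be responsible? The uninoculated controls clear the media and extraction, but they would not reveal a passenger in the spore stock. That passenger, though, would have to survive single-colony subculture, persist unnoticed in every culture on both media and make penicillin G. Bacteria that produce β-lactams characteristically make other kinds, such as cephamycins and carbapenems, whereas P. nalgiovense is an established penicillin producer. We can reasonably dismiss contamination.

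The activity fits too. Penicillin G inhibits susceptible S. aureus at very low concentrations, while the outer membrane and efflux pumps of E. coli protect it at much higher ones.

Next we should ask whether the plates really favour production. They differ from RPMI in nutrients, aeration, pH and harvest time. RPMI has only about a tenth as much glucose, so it supports less mycelium, and its bicarbonate buffer turns alkaline in air, which can degrade penicillin during the longer incubation. Those effects could easily account for a severalfold difference. They leave the measured yield valid, but we cannot credit coconut or solid growth specifically.

So we should conclude that the mould makes penicillin G, and that the seven-day plates give more recoverable product under these conditions. We record it as a known compound, use the plates if we want more, and run a time course with biomass and pH only if the yield difference matters. To seek new antimicrobials, we vary the culture conditions and rescreen with penicillinase-treated extracts.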